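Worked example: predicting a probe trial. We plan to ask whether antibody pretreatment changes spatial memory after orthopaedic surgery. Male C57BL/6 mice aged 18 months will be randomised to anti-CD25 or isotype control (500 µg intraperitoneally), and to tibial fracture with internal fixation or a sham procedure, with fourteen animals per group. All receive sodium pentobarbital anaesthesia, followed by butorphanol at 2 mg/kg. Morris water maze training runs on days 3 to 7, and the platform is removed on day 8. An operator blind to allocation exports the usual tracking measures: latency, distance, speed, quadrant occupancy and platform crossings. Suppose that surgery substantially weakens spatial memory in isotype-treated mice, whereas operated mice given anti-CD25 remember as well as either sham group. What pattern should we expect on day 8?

The probe measures memory through swimming, so the injured leg is the first thing to consider. A tibia has not healed by day 8, but it is internally fixed and the water supports the animal's weight. As a rough illustration, slowing from 18 to 15 cm/s would shorten a 60-second path from about 11 to 9 metres, reducing four crossings to a little over three. Substantial forgetting could halve them. Quadrant occupancy is much less sensitive to speed, so erasing its pattern would take marked floating or circling, which is unlikely with stable fixation and would show in your tracks.

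Anti-CD25 could also affect general health in old mice. The dose is roughly 15 mg/kg, and its effect on regulatory T cells should last through testing. However, a single dose gives partial, temporary depletion and is unlikely to cause disabling illness within this period. The antibody-treated shams, together with swim speeds in the operated groups, would reveal an effect large enough to matter. Residual sedation is less plausible still, because perioperative pentobarbital and butorphanol act for hours, compared with about 72 hours before training and 190 before the probe, and every group receives them.

You should therefore expect the operated isotype group to spend less time in the target quadrant, cross the former platform position less often and take longer to reach it first. Rough illustrative values would be 25–30% occupancy, near the 25% chance level, with one or two crossings, against 35–45% and three or four crossings in both sham groups and the operated anti-CD25 group. Speed and total distance should be broadly similar, with at most modest reductions in the operated mice. This amounts to a surgery-by-antibody interaction, seen most cleanly in quadrant occupancy.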